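Transfer-deficient mutants of ATG2A are meant to test whether cells need this protein to carry lipids between membranes. Some, however, may also hold those membranes together poorly. Their failure to replace the normal protein therefore cannot be assigned to transfer until tethering has been measured.

Similarly, replacing one cysteine in the enzyme AMPK, made in bacteria, also eliminates a phosphate that steadies its drug pocket, possibly because oxidation of that cysteine drives self-phosphorylation. A working enzyme can then seem deaf to drugs. Each alteration takes away more than its designer intended.

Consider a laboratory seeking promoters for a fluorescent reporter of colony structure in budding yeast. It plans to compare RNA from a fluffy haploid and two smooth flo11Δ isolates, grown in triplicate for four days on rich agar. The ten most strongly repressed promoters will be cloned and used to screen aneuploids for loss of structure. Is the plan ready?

Here too, a single alteration defines a function, so any additional loss will be entered under the same heading. Structure corresponds to lipid transfer, while Flo11's influence on transcription corresponds to the unmeasured tether or phosphate. Deleting FLO11 changes many genes, even repressing its regulators TEC1 and MGA1, probably by feedback. The chosen promoters could thus report Flo11 loss, detecting aneuploids that repress FLO11 while missing other smooth strains.

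The plan needs another mutant, because smoothness alone can change expression very little. Add two independent cis3Δ isolates, and confirm that they are comparably smooth and keep most of their FLO11 transcript. Clone only promoters that respond by similar amounts in both deletions, accepting that few may qualify. Those responding in flo11Δ alone should not be called reporters of structure.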